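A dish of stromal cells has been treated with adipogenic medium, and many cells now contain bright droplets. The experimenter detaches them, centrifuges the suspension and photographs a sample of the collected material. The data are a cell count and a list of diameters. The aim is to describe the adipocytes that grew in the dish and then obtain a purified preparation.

The measured diameters describe only the cells that reached the sampled part of the tube, so begin with what determines their destination.

Let lipid occupy a fraction f of a cell's volume. Adding the masses of lipid and everything else gives:

Density ≈ 0.91f + 1.06(1 − f) g/mL.

This falls below buffer density, about 1.00 g/mL, when f exceeds roughly 0.4. Because volume scales with diameter cubed, f is the sum of cubed droplet diameters divided by the cubed cell diameter. A single droplet must therefore span about three quarters of the cell. A cell can look fatty and still sink, which makes skimming alone unreliable.

Expect OP9 induced for six days to pellet at all stages, roughly 7–40 µm, with many cells beyond 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floaters. Density is untested as the explanation for OP9, and why cultures differ is unknown. The procedure must therefore allow either outcome.

1. Save a well-mixed, unspun reference, since it represents the suspension before selection.
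2. Centrifuge gently, keep everything, and inspect surface, supernatant and pellet for lipid-rich cells with nuclei.
3. Compare pellet and reference counts and diameters, particularly above 30 µm. Seek missing cells higher up, where free lipid would suggest breakage.
4. Assess maturity using both size and droplet morphology, because small cells often stain for lipid too.
5. Purify by harvesting and washing a floating layer if present. For pelleted adipocytes or defined sizes, use gentle size separation, such as deterministic lateral displacement through micropillars. Conventional sorting can lose about half of large OP9 cells even at 10 psi.
6. Calibrate the array with your cells, stir and filter its input, and concentrate its output gently.

The pelleting evidence is qualitative, and a pure floating layer may be incomplete. Repeat the reference comparison whenever the line, induction time or medium density changes.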